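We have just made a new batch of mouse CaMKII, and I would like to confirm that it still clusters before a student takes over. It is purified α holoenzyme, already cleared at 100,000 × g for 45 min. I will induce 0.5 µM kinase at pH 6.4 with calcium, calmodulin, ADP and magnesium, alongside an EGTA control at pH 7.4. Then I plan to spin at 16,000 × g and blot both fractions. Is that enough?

Yes, it is. That force gives false negatives with CaMKIIβ, whose clusters are probably smaller or less dense and call for 100,000 × g. Your batch contains only α, whose clusters pellet readily in a microfuge, so go ahead as planned. Spin equal volumes of induced and control reactions at 16,000 × g for 30 min at 4 °C. For each, divide the pellet signal by the sum of pellet and supernatant signals, and report both fractions and their ratio. A clear rise with induction confirms that the batch clusters.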